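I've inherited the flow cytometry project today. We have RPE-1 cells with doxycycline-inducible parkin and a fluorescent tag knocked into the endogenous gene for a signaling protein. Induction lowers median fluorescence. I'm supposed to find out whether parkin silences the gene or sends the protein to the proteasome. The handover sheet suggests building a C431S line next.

My fluorescence depends on the native promoter as well as protein turnover, so it is as ambiguous as a blot. C431S won't resolve that, since it can lose repression too. I might see fully bright cells and wrongly credit everything to the proteasome.

I need working parkin kept away from DNA, so I'll build a line with an N-terminal nuclear export signal (NES). The cytometer can't show location, which means imaging and fractionation come first. The fusion may express poorly, so I'll adjust doxycycline until wild type (WT) matches it, and treat empty-vector (EV) controls alike.

Then I can use background-corrected medians in R = (EV − NES)/(EV − WT). Roughly zero points to repression, while one or more says cytoplasmic action is enough. Anything between could be both, or leaky export.

There is little precedent here, so I must see by qPCR that any repression really disappears. I'll follow with promoter and half-life assays, especially as a tag-damaged ligase or nuclear degradation could also give me zero.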